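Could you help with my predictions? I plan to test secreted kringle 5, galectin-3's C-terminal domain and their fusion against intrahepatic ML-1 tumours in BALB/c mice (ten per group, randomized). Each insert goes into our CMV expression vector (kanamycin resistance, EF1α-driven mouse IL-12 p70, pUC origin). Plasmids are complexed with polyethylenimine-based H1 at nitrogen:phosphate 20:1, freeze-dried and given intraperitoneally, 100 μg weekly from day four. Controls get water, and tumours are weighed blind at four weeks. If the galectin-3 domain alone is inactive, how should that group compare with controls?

My first instinct is that an inactive insert should match controls, but that expectation comes from vectors that express nothing else of consequence. It relies on the backbone and carrier being inert. This backbone also encodes mouse IL-12 p70 under its own EF1α promoter, so every plasmid group receives IL-12 gene therapy, while the water group receives none.

Would there be enough to matter? IL-12 acts at low concentrations, activates NK and T cells, and induces interferon-γ and anti-angiogenic chemokines. These mice are immunocompetent, the cytokine matches their species, and repeated dosing begins while tumours are small. If delivery is good enough to test the secreted inserts, I would expect it to supply active IL-12 too.

Bacterial CpG DNA complexed with polyethylenimine could also stimulate innate immunity. That is probably the smaller contribution, but it pushes the same way, and water controls for neither.

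I therefore predict that the galectin-3 domain group will have lighter tumours than the water controls, probably substantially so, even if the domain is inactive. I can't give a reliable percentage, and the reduction would not demonstrate activity of the domain. Add a group given the same IL-12 vector without an insert, with identical H1 formulation, freeze-drying and dosing. An inactive domain should match that group. To test kringle 5, the domain and the fusion on their own, remove the IL-12 cassette and use the corresponding empty vector as the control, which also avoids IL-12 masking differences between inserts.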